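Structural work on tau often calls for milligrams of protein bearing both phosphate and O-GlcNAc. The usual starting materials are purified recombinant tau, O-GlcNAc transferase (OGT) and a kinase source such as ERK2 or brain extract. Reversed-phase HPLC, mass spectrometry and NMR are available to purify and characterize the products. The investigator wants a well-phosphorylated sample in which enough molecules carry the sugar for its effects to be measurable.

Install the sugar and enrich for it before adding any phosphate. OGT leaves tau incompletely modified, so high occupancy depends on chromatography. Even a handful of phosphates removes detectable enrichment on C8, probably because the phosphoform mixture conceals a small retention shift. Prior phosphorylation improves glycosylation only about 1.4-fold, whereas prior glycosylation hardly alters ERK2's total phosphate addition.

1. Incubate about 0.8 mM unmodified tau with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three days.

2. Heat for 15 minutes at 75°C and centrifuge. Run the supernatant on C8 with roughly 20–40% acetonitrile in 0.1% TFA over 25 minutes, taking narrow fractions.

3. Obtain each fraction's MALDI-TOF mass. Subtract that of identically labeled, unmodified tau and divide by 203 Da. Confirm that this GlcNAc count changes across the peak, then pool the richest fractions according to how much protein you need.

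4. Lyophilize the poor fractions, desalt into ammonium bicarbonate to remove acid, and lyophilize again. Repeat steps 1–3 and combine the enriched pools. Expect about a third of the starting protein, averaging around two sugars per molecule.

5. Treat the desalted pool at 100 µM with activated ERK2 and Mg-ATP for five hours at 37°C. With tissue extract, include 10 µM PUGNAc to inhibit O-GlcNAcase.

6. Heat, centrifuge, desalt and lyophilize, keeping all the tau.

7. Divide the additional mass by 80 Da to count phosphates, and compare with an unglycosylated control. Calculate site occupancy from HSQC intensities as modified/(modified + unmodified), summing split peaks.

The product remains a mixture, with the main sugar site a little over half occupied and nearby phosphorylation sometimes reduced. Full occupancy requires protein ligation. The net advantage over the reverse order is not well quantified, and kinases such as GSK3β may be blocked when sugar occupies a residue they need. With another protein, column or kinase, test both the enrichment and the second reaction on a small scale.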